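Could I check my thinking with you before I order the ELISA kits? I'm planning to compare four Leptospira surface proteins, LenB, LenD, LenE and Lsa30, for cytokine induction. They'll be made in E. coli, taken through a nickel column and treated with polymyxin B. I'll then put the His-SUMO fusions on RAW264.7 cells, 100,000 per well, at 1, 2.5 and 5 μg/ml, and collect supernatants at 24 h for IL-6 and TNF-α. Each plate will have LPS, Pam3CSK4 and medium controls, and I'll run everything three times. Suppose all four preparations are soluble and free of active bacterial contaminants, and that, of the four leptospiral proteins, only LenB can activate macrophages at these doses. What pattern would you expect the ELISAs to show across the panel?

I'd expect LenB alone to raise IL-6 and TNF-α, probably increasing with dose unless it has already plateaued. You are leaving His-SUMO on, though, so could that make all four look active? The tag would have to stimulate macrophages by itself, and SUMO is a small, conserved eukaryotic protein that I wouldn't expect to do so in a clean preparation. It's also on every construct at broadly similar molar doses, so three quiet fusions would serve as your tag controls. I'd stick with the simple pattern, then: LenB positive, LenD, LenE and Lsa30 near medium, and strong responses to LPS and Pam3CSK4. Go ahead and order the kits.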